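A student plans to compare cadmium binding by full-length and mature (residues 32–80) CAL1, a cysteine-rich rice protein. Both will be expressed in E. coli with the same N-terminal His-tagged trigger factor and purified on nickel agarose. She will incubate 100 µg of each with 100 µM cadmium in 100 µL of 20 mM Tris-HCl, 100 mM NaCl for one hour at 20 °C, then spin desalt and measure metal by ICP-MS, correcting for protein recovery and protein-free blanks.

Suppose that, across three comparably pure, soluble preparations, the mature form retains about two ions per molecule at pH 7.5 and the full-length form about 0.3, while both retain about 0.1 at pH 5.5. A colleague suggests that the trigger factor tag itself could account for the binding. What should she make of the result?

It helps to follow the cadmium through the assay. Each tube starts with 10 nmol. Each fusion is roughly 60 kDa, mostly trigger factor, so 100 µg is about 1.7 nmol, and the two constructs differ in molarity by only about 5%. Tris and chloride complex cadmium weakly, leaving it soluble and available. Two ions per molecule uses about 3.4 nmol, so the supply is ample.

During incubation, the metal could bind CAL1, trigger factor or the His tag, and your colleague is right that histidines and carboxylates can hold cadmium. The desalting column then keeps free metal, the blank corrects for breakthrough, and the recovery correction covers lost protein. Tag-bound cadmium would pass through and be counted, whereas nickel from purification is distinguished by mass. However, the tag would have to retain nearly two ions to explain the result, and the full-length fusion, with the same tag and handling, retains only 0.3 in total. Even assigning all of that to the tag leaves about 1.7. The extra 31 residues would have to suppress tag binding almost completely, which is unlikely in comparably soluble preparations.

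Cadmium could also be left behind because cysteines are oxidised or differently folded, or because it dissociates during the spin. That could well be part of why the full-length form retains less, but such losses cannot create the mature form's signal. They mean that the numbers describe retained metal rather than affinity or maximum capacity.

She should conclude that mature CAL1 binds cadmium, retaining about two ions per fusion at pH 7.5, that the N-terminal extension greatly reduces this in the recombinant protein, and that binding is largely lost at pH 5.5, consistent with protonation of the ligands. The tag probably contributes no more than about 0.3. A tag-only sample would refine that background, but the comparison stands without it.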